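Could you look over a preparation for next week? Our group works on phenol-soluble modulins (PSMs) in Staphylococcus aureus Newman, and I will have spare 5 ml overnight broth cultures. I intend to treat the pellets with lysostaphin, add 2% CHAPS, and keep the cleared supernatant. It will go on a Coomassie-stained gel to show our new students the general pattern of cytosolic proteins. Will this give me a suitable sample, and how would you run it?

Yes, it will. This preparation causes trouble when someone uses it to count PSM. From overnight Newman cultures, it recovers less of the peptide than washing intact cells with CHAPS or guanidine hydrochloride, so it cannot be reported as total PSM. What you want is a qualitative picture of cytosolic proteins. Lysis releases those proteins, whereas washing leaves them inside, and poor PSM recovery has no bearing on your demonstration.

Here is how I would run it.

1. Collect each culture at 2,300g for 20 minutes. Rinse the pellet in Tris-buffered saline and spin again to reduce carryover from the medium.
2. Suspend the cells in 300 µl of the same buffer, at about pH 7.5, with an EDTA-free protease inhibitor mixture.
3. Add lysostaphin to roughly 100 µg/ml and hold at 37°C for about 30 minutes. Give it longer if the turbidity has barely dropped.
4. If the sample turns stringy, add DNase I and a few millimolar magnesium chloride, and wait until it pipettes easily.
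5. Bring it to 2% CHAPS, mix thoroughly, and centrifuge at 20,400g for 5 minutes. Move the supernatant to a fresh tube on ice.
6. Estimate the protein concentration with an assay that tolerates detergent.
7. Heat 10 to 20 µg in reducing SDS sample buffer at 95°C for 5 minutes.
8. Load a 12% gel, including a size marker and a lane of the added enzymes alone so that the students can recognize those bands. Run, stain and destain it.

Expect many bands over a broad range of sizes, with some membrane and wall proteins among the cytosolic ones. Label the lane "cleared lysate" and use the preparation you proposed.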